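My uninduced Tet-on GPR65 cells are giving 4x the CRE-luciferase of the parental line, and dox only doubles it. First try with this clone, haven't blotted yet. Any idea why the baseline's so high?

Most likely you have leaky expression of a receptor that is already active in your medium. GPR65 is a proton-sensing, Gs-coupled receptor with some activity at pH 7.4 and considerably more as cultures acidify. CRE-luciferase amplifies that signal, so a little leak can raise the baseline and leave dox limited room to add more.

These are the things I'd address, in order:

- The medium may be too acidic. Use subconfluent cells and hold them in fresh, HEPES-buffered medium at about pH 7.7 to 7.8 during induction. Check the pH under actual incubation conditions, because CO2 will shift it.
- Your serum may contain tetracyclines. Grow the cells in tetracycline-free FBS for several days before retesting.
- The clone may be intrinsically leaky because of its integration site or copy number, in which case screening others is the fix.
- The clone may simply have more reporter signal than the parental line. Normalize to Renilla if the reporter is transient, or to cell number if stable, and compare each line with its own forskolin response.

One plate should sort most of this out. Test parental, uninduced and induced cells (100 to 1,000 ng/ml dox overnight), comparing your usual serum with tetracycline-free serum. Keep them at the alkaline pH overnight so existing luciferase decays, then expose them to pH 6.8, 7.4 or 7.8 for five to six hours, with 10 µM forskolin controls at each pH.

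An acid response in uninduced cells beyond that of the parentals points to leaky GPR65, and improvement in tetracycline-free serum identifies the source. A baseline that ignores pH and scales with forskolin suggests a clonal reporter difference. If induced cells already match forskolin, the reporter is probably saturated, so use less dox or measure cAMP directly.

Do the blot, but a blank uninduced lane won't exclude leak, because the reporter is much more sensitive. If the window stays around twofold, screen another 6 to 12 clones.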